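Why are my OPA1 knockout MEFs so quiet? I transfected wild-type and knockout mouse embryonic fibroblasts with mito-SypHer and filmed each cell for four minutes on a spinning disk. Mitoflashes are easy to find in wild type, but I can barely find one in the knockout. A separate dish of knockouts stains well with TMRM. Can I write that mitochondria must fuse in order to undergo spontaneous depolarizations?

You can't conclude that yet, because you haven't counted depolarizations. SypHer shows the alkalinization that accompanies them, and fibroblasts without OPA1 can lose almost all of this response while their voltage keeps dropping at the normal rate. Your separate dish only shows that the mitochondria are polarized.

Put both reporters in the same cells. Try 20 nM TMRM, hold the stage at 37°C, and acquire the 488 nm and 561 nm channels together at 1 Hz or faster. Make sure each probe has enough signal and range in both genotypes.

The crucial part is to hide the SypHer channel while picking events. If you start from flashes, you will miss precisely the drops you need. Look for sharp TMRM losses that recover, with a cutoff based on your baseline noise, since there is no universal one. A stretch of network that dims together is one event.

Now reveal SypHer. Confirm that the mitochondrion stayed in focus, and score a flash if it brightens beyond noise at the same onset, give or take a frame. Don't worry if TMRM recovers later.

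Give each cell two numbers: drops per minute, and the fraction of drops with a flash, called coupling. Cells with no drops get zero for the first and no value for the second. Aim for about 60–200 drops per genotype from three or more experiments. A change in rate points to initiation, whereas a change in coupling points to the pH response.

Then re-express OPA1 and measure both again, expecting possibly incomplete rescue. Rule out early apoptosis, which also lowers coupling. I would leave fusion out of the claim, as mitofusin-null cells still flash and fusion-deficient OPA1 can rescue.

Not every lab gets the same picture, so see for yourself whether about nine in ten drops or more carry a flash in untreated wild type.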